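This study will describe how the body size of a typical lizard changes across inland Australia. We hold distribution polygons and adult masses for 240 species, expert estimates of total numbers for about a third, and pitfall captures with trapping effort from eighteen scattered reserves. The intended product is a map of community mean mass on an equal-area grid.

Each cell's value will be the simple mean of log mass across all species present, including those without population estimates. Ignoring abundance introduces bias only insofar as local abundance tracks size, whereas weighting by total numbers over range area can add large errors by inflating locally rare species.

Because this approach rests on bird evidence, we will correlate log capture rate with log mass within reserves, and regress mapped means on capture-weighted means, reporting R² and slope. Abundance weights must validate better on identical species to be adopted.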